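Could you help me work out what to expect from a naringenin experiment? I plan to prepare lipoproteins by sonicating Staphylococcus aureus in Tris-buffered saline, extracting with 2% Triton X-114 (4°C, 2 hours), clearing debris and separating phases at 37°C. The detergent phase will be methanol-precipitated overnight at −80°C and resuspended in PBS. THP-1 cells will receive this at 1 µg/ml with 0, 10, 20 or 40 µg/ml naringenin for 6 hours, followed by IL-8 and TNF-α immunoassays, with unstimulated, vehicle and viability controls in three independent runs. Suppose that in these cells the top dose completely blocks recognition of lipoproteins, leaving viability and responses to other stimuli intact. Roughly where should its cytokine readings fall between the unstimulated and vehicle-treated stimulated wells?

Where the readings land depends on how much of your extract's activity comes from lipoproteins, since anything sensed independently would survive the block. Triton X-114 partitioning enriches lipoproteins without purifying them, so I would first consider carried-over lipoteichoic acid and peptidoglycan.

To leave a substantial response, these would have to rival the lipoproteins in activity at a total dose of only 1 µg/ml. That is unlikely. Most peptidoglycan is insoluble and leaves with the debris, while its small soluble fragments favour the aqueous phase and are weak stimuli on their own. Some lipoteichoic acid could follow the detergent, but it generally takes around microgram-per-millilitre concentrations to stimulate these cells well, and much of the activity of ordinary preparations comes from accompanying lipoproteins. Bacterial lipoproteins, by contrast, activate TLR2 at nanogram-per-millilitre levels. Even appreciable contamination by mass should therefore contribute little of the cytokine signal.

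Residual Triton X-114 could also matter, because it can injure cells and alter cytokine release. However, it stays largely in the methanol supernatant, and what remains with a well-drained pellet is diluted again on resuspension and dosing. Enough detergent to distort the result substantially would probably show up in your viability controls.

With recognition completely blocked, I would expect both IL-8 and TNF-α at 40 µg/ml naringenin to fall close to the unstimulated wells. As a rough estimate, they should retain no more than about 10–20% of the span between unstimulated and vehicle-treated stimulated readings, and they may be indistinguishable from baseline. Any small remainder is likelier to show in IL-8, which is the more sensitive readout. The 10 and 20 µg/ml doses should fall between the vehicle-treated and top-dose readings, although not necessarily at even intervals.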